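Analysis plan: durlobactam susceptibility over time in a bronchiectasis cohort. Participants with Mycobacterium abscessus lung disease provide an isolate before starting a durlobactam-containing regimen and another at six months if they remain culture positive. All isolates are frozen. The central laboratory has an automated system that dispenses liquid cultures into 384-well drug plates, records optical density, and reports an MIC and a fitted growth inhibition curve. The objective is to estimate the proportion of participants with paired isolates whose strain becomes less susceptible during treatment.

The usual analysis would count pairs whose automated MIC rises at least fourfold, and it could miss the very resistance we want to count. The instrument measures growth in broth. M. abscessus lacking functional PonA1 can show a more than sixteenfold rise in durlobactam MIC on agar with a twofold rise or none in broth, and other resistant mutants can be similarly masked. Automation and replication improve precision without removing this bias.

**Primary measurement.** Every pair will undergo agar dilution, regardless of its automated result. Middlebrook 7H10 agar will be dispensed into 48-well plates with twofold durlobactam dilutions from about 1 to at least 128 mg/L, plus drug-free wells. Cultures adjusted to an OD600 of 0.05 will be spotted at 15 µL per well. Both isolates and the type strain will be tested together and incubated for five days at 37 °C.

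**Reading.** The MIC is the lowest concentration preventing visible growth, with about 8 mg/L expected for the type strain. Temperature and endpoint will be validated locally, and rules for haze and isolated colonies fixed in advance.

**Endpoint.** We will divide the six-month agar MIC by the baseline agar MIC. A ratio of at least four, reproduced independently, defines reduced susceptibility. Growth at the highest concentration will be reported as a lower bound. Shifted pairs will be sequenced to confirm relatedness and inspect ponA1, although an intact gene will not disqualify a case. We will report confirmed, related cases as a proportion of evaluable pairs, listing strain replacements separately.

**Limitations.** The threshold is not a clinical breakpoint. Supporting evidence comes from one strain background, with agar-selected mutants that may favor agar-dependent mechanisms. It concerns 7H9 broth and does not cover Mueller-Hinton broth, so we will tabulate our own agreement between formats. Consequences for β-lactam combinations and patient outcomes are unknown.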